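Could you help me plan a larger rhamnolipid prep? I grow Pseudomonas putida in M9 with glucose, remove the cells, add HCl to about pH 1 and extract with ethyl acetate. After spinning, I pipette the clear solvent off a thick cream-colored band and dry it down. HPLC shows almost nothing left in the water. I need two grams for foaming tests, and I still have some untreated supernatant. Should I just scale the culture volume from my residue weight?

That cream-colored band may hold as much product as your extract does. It is an interphase, promoted by excessive or insufficient acid, and it lets rhamnolipid leave the water without reaching the solvent. Keep it for now. Before scaling up, set your untreated supernatant to pH 3.0, correcting overshoot with NaOH, and then extract. Measure rhamnolipid mass in the solvent and the starting sample as HPLC concentration times measured volume, and divide the first by the second. Support for exactly pH 3 is thin, so if the band persists, compare pH 2, 3, 4 and 5 by that ratio.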